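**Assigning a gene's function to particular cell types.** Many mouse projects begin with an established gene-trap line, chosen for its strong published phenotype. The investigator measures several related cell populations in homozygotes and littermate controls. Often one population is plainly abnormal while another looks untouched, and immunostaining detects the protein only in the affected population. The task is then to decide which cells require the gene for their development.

The usual approach treats the line as a null and declares the requirement selective, but a strong phenotype does not prove complete loss. Most traps leave the coding exons in place. Splicing around the cassette can preserve enough activity to spare an entire population while a more sensitive one fails. Necessity should therefore be tested with a verified germline deletion.

1. Select a floxed allele whose recombination disrupts the coding sequence early. Breed male carriers to females with a germline driver such as Sox2-Cre.
2. Identify pups with the deletion and backcross for about five generations, removing Cre and standardizing the background.
3. Intercross heterozygotes. A quarter of the offspring should be null and a quarter wild type, so with normal viability 40 pups give about a 90% chance of at least six of each.
4. Demonstrate protein loss by western blot, using a validated antibody or epitope tag.
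5. Measure every population again, especially the spared one, treating heterozygotes as a separate group.
6. Include trap homozygotes matched for age and background, and assay their correctly spliced transcript and full-length protein. Without those assays, residual function is only inferred.
7. Reassess expression across development with a tagged allele or single-cell sequencing. Image entire cells, since a slice through the soma can miss protein concentrated elsewhere.

A defect that appears only with the deletion indicates that the trap concealed a requirement. Some traps do match the deletion for each cell type and readout, and these can stay in use. Pending that comparison, write "no defect was detected with this allele."

To learn which cells supply the protein, pair the floxed allele with the deletion and use deletion heterozygotes as the baseline. Remove the gene from candidate populations singly and together, comparing severity with the null, because neighbors may compensate by raising their expression.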